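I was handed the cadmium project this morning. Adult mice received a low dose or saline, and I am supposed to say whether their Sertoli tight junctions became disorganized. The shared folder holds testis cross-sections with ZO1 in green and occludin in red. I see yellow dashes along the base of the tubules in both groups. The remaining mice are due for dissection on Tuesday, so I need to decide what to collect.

I should collect fresh tubules for whole-mount ZO1 staining and examine their surfaces by confocal microscopy. Those yellow dashes tell me only that both proteins are still basal. A knife passing across the junctional net could leave such dashes whether the net was whole or in tatters, so more sections won't help. I'll take stacks through the near junctional layer and project them, excluding the far wall so it cannot mask gaps. If the saline tubules prepared alongside show connected borders, I can judge whether the cadmium borders are broken.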